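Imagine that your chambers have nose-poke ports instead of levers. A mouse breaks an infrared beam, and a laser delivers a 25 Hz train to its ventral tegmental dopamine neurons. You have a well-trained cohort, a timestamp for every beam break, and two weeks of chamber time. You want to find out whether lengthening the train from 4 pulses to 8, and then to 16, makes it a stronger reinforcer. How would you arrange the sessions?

Most people would reward every poke made while the laser is idle, count the responses, and read a flat line as evidence that extra pulses add nothing.

Consider what happens with levers, though. Mice press at much the same rate for those three trains when the next is available straight away. Make the lever ineffective for just one second after each train, and the rates spread out. Sixteen pulses still supports vigorous pressing, eight supports a middling amount, and four supports hardly any. A flat line on the first schedule does not demonstrate equal reinforcement.

That pattern is known in experienced male mice pressing for uncued 10 ms, 20 mW pulses. It isn't established for your ports, and results differ from one lab to another, so your first experiment is to check it.

Start by letting poking stabilize with the port re-arming immediately. Then write a second version of the program with a one-second lockout, and start that clock at the end of the train. Keep recording beam breaks throughout, even though they earn nothing.

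Now take your extremes, four and sixteen pulses, and run each under both programs. Every mouse gets all four conditions, with the order counterbalanced across animals.

What do you score? Take the pokes made outside stimulation and divide by the time outside stimulation. Leave rewards delivered out of the comparison, because your own program limits how many there can be. If the two lengths pull apart, or pull further apart, under the lockout, immediate re-arming was concealing a difference.

Set aside some pilot sessions for random ratios averaging five to ten responses, too. In rats these distinguish high from low frequencies, so you would be testing whether they do the same for your durations.

Begin near one second, let the pilot guide any adjustment, and spend your remaining chamber time comparing all three lengths on a schedule that separates the extremes.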